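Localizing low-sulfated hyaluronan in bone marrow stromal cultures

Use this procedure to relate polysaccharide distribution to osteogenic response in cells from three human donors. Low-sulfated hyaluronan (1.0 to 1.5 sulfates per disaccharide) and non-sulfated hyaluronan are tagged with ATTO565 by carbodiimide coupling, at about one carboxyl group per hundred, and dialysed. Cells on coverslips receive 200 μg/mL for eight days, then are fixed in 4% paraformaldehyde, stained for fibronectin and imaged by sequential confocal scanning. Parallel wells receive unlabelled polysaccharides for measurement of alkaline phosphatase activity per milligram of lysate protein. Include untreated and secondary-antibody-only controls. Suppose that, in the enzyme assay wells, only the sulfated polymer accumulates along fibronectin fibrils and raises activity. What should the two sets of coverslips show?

Coverslips given low-sulfated hyaluronan should show ATTO565 fluorescence running along the fibronectin fibrils, with clear overlap between channels. Those given non-sulfated hyaluronan should still have a fibronectin network, but little or no ATTO565 enrichment along it. Either set may show some diffuse signal or intracellular dots from endocytosis.

The coverslips receive tagged polymer while the enzyme wells receive untagged polymer, so the prediction depends on the two behaving alike. At this labelling density they should. Hyaluronan has one carboxyl per disaccharide, so about 99 of every 100 disaccharides are untouched. A stretch of that length in the sulfated polymer also keeps its 100 to 150 sulfates, making the change in charge roughly one percent or less. Protein binding sites span only a few disaccharides, and nearly all will be free of dye. Both polymers carry the same sparse tag, so it is unlikely to create a difference between them.

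Dialysis removes free dye, and sequential scanning limits bleed-through. Use the untreated and secondary-only coverslips to set background, image both sets at identical settings, and compare ATTO565 intensity on and beside the fibrils for each donor.

The images can therefore be read alongside the enzyme results: the polymer that accumulates on fibronectin fibrils is also the one that raises alkaline phosphatase activity.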